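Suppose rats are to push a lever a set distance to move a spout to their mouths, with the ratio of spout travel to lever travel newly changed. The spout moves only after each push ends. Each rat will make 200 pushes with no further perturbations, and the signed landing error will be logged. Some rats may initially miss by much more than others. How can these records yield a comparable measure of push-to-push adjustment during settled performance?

Start with the regression e[t+1] − e[t] = b0 + b1·e[t], where e is signed error and the rate is −b1. The slope equals Cov(e[t+1], e[t])/Var(e[t]) − 1, so the rate is approximately one minus the lag-one autocorrelation.

Now suppose a record consists of a smooth decaying offset plus fluctuations unrelated to it. Let their variances across the session be D and S, and their lag-one autocorrelations be d and s. Their covariances approximately add, giving

rate ≈ [D(1 − d) + S(1 − s)]/(D + S).

For a slow decay, d is near one, leaving roughly (1 − s)·S/(D + S). The settled rate, 1 − s, is thus about halved when D equals S. A larger starting offset raises D and lowers the estimate even if the fluctuations are identical.

This arithmetic holds in any system, whatever produces the decay. Lower early rates are known in people learning a cursor gain, probably because they are acquiring the mapping. In rats they are a risk, so plot each record and look for an opening decline.

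To remove D, seek the stretch where the mean is stable. Adding settled trials tends to narrow the confidence interval of the mean, whereas adding offset trials tends to widen it. This suggests a procedure.

1. Calculate the robust mean and its 95% confidence interval for the last 10 pushes.
2. Extend backwards one push at a time to the first, recalculating each time.
3. Keep the narrowest-interval window and fit the regression there, for example robustly.

The procedure gives consistent rates in a simulated learner, so check it in rats against a fixed late block and the full record. If the late estimates disagree or errors drift, first try more trials.

Finally, independent noise has s = 0 and a rate near one. Shuffle the late errors repeatedly and refit. Report the settled rate as an index, and claim no correction from a value inside the shuffled range.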